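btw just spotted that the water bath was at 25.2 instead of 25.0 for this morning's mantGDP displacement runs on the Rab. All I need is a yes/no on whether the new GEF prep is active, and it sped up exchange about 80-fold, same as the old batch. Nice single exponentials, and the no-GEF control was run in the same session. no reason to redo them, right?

Right, there is no reason to redo them. A 0.2 °C difference typically changes an exchange rate by only a few percent, which is negligible against an 80-fold stimulation, and your no-GEF control was run at the same temperature anyway.

With clean single exponentials and the same acceleration as the old batch, the new prep is active. Record 25.2 °C in your notebook and go ahead and use it.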